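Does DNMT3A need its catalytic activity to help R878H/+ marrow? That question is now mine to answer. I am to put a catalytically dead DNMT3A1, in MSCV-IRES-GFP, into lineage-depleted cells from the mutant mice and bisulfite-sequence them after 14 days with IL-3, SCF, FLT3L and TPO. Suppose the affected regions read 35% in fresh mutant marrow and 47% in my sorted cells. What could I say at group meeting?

Announcing twelve points of noncatalytic rescue would give the protein credit for a gain that occurs without it. R878H/+ cells kept for two weeks under these conditions with empty vector have more methylation at their hypomethylated regions than fresh mutant marrow. Those two readings alone could not distinguish an interesting mechanism from an inert construct.

So I need three transductions from each mouse: empty MSCV-IRES-GFP, the dead enzyme, and wild-type DNMT3A1 to show what real rescue looks like. They will share a medium batch, a feeding schedule and a sort day. I will fix the regions using fresh mutant versus wild-type marrow, then read that same list in all three.

If the empty vector also came out at 47%, the dead enzyme's contribution would be zero despite the apparent improvement. I expect strong rescue by wild-type DNMT3A1 to remain obvious above the background, but a subtle effect will need enough mice to resolve it within the gap between empty vector and wild type.

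I will book one day-14 sort for all three arms and present dead enzyme minus empty vector as the answer.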